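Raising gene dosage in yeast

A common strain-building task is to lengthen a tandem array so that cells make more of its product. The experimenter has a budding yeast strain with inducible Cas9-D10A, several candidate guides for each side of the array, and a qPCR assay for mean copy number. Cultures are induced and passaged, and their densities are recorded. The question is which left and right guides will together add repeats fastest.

Combine a strong guide with a moderate or weak one on the opposite flank. Choosing the best on each side assumes that their effects add, but two strong nicks can fall short of that sum or produce no expansion. Conversely, a guide that is almost useless alone can multiply a strong partner's effect.

Judge strength by measured expansion at the final position, since software predicts it poorly and nearby insertions may alter it. Start with a partner having a third to half of the strong guide's rate, and keep a replication origin within the repeat.

Grow the pair, each single guide and a no-guide control under induction for about three days, at least in triplicate. Divide copies gained by generations, counted as the sum of log2(final density / initial density) over passages. Synergy is the paired rate over the summed solo rates, but absolute gain should decide between pairs.

The evidence covers few pairs and fixes no ideal ratio, so compare several partners. Check the structure by long reads and choose clones by phenotype.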